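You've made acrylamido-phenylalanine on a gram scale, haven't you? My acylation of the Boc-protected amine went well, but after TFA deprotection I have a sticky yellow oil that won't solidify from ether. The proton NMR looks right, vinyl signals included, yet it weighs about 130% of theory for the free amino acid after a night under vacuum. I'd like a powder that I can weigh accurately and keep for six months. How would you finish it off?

I haven't made it myself, but your weight looks fine: the mono-TFA salt would weigh 149% of theory, so you have up to 87% yield. I'd convert it to the zwitterion.

1. Dissolve the oil in minimal ice-cold water and slowly adjust to pH 5.5 to 6 with NaOH. Avoid ammonia, which can add to acrylamides.
2. Chill overnight, scratching or adding ethanol if needed.
3. Filter, wash sparingly with cold water, ethanol and ether, and vacuum dry without heating.
4. If nothing precipitates, desalt on C18 with acid-free water and acetonitrile, then lyophilise.

Check TFA removal by fluorine NMR and content by quantitative proton NMR, keeping the mother liquor until you know your recovery. Dry, dark aliquots at −20 °C should last six months.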